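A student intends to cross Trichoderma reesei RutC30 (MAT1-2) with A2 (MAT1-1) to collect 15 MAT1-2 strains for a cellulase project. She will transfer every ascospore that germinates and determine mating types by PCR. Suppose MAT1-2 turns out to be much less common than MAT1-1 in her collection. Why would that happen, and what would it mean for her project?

**1. What happens in this cross, and why?**

About three quarters of the recovered progeny are MAT1-1 and one quarter MAT1-2. The imbalance appears even when no germinating spore is passed over, so more careful picking will not remove it. Nobody knows the cause. RutC30's mutations or rearrangements might kill spores that inherit linked alleles, or the two lineages might have a natural incompatibility tied to mating type. Neither idea has been tested, and her PCR counts cannot distinguish them.

**2. Would keeping the best protein producers restore the balance?**

It would not. MAT1-2 grows more frequent as secretion increases, but it starts so low that it is still outnumbered in the highest third. Her planning figure must come from unselected progeny.

**3. How many isolates does she need?**

Thirty, the number suggested by 1:1 segregation, would supply only seven or eight. Dividing 15 by one quarter gives 60 on average, and about 85 gives a 95% chance of success at that frequency. She should collect 85 viable isolates.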